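Washed red blood cells can leak hemoglobin in plain buffered saline. Added protein can protect them, probably by coating membranes and plastic. When a protein is tested for bursting cells, subtracting the buffer-only well therefore removes too much and hides activity. Albumin in the same buffer makes a better zero.

More generally, the solution chosen to represent "no effect" may be producing that effect itself.

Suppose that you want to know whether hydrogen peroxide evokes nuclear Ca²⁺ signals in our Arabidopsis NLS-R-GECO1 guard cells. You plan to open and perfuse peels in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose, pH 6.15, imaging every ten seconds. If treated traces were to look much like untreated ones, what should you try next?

Your zero is again a bathing solution assumed to be harmless, and a busy zero can swallow a modest response. Opening buffer matches the saline, nuclear fluctuations match the leaked hemoglobin, and peroxide could be wrongly declared inactive. The cure differs, because here something must be taken out. The 20 µM CaCl₂ is sufficient to keep these nuclei fluctuating, even with 50 mM KCl present.

1. Open stomata in the full buffer for three hours in light.
2. Perfuse with the same buffer lacking added CaCl₂, without chelator, and record five minutes of baseline.
3. Apply peroxide or vehicle in that solution for 45 minutes. If vehicle traces aren't flat, check calcium carryover and focus drift.
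4. Finish with 100 mM CaCl₂ for five minutes to verify the sensor.
5. If working nuclei ignore peroxide, the response may need external calcium. Test peroxide plus restored calcium against restored calcium alone.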